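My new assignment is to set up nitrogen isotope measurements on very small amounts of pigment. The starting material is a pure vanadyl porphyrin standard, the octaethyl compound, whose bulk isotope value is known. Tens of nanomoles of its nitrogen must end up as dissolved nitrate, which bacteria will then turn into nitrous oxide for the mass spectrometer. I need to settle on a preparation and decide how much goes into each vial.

My instinct says that a stable, water-repellent solid needs breaking up with ultraviolet light before persulfate can attack it. Yet poor recoveries seem to follow the recipe, probably through a shortage of hydroxide. Strong base should give me nearly complete conversion unaided, and compensating for an imagined loss would only overload the vials.

So I will use 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide, and dispense one mole of pigment for every four moles of nitrate wanted. Each aliquot gets dried thoroughly in combusted glass, covered with 1 mL of reagent, tightly capped, and autoclaved at 120°C for 55 minutes.

Chemiluminescence will give me nitrate, and blank-corrected nitrate divided by four times the pigment gives recovery. If that disappoints, alkalinity is my first suspect. I also need full procedural blanks, minimal solvent, and δ15N within roughly 0.4‰ of the elemental analyzer value.

Since the evidence is narrow, I will confirm yield and δ15N against splits irradiated for six hours in dichloromethane. Extracts, other metal complexes, and heavy organic loads stay irradiated until checked likewise.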